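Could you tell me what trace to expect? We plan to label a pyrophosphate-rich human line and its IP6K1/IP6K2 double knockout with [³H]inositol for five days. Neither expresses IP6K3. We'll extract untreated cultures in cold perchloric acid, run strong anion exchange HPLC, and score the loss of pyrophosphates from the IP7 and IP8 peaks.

You are identifying compounds by position, which misleads when something else contributes appreciable signal at the same spot. In magnetic resonance spectra of mouse lumbar cord, for instance, the supposed myo-inositol peak is probably mostly glycine.

On your column, that concern attaches to 5PP-IP4, ahead of IP6. Its peak falls strongly without IP6 kinases but leaves a remnant, probably a co-eluting compound, and a rising minor IP5 before it needs separate integration.

Your peaks, however, come after IP6, well clear of both. The knockout can still make 1-IP7 through another enzyme, but this shows up when turnover is blocked, and your cultures are untreated. Integrate as usual, and expect clear IP7 and IP8 in wild type, with neither detectable in the knockout.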